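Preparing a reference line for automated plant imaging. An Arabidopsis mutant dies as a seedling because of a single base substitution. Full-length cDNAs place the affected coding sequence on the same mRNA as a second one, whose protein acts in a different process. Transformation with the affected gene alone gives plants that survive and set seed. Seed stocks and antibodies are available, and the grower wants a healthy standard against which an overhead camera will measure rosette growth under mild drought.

The telling detail is that one mRNA carries both coding sequences. A substitution that changes its stability or translation can reduce both proteins, however unrelated their functions. Seed set does not rule this out, since survival may take less protein than vigorous growth. A standard still short of the second protein could grow slowly and make impaired plants look normal.

The first step below matters most, and the others verify it.

1. Build the reference with both coding sequences intact and in their natural arrangement. Do not disable the second to avoid extra dosage, as that assumes the mutant locus supplies it normally. Keep single-gene or inactive-partner constructs for working out which protein causes which defect.
2. Choose a promoter already known to rescue. An untested one needs validation, even if it is native.
3. Harvest wild type, unrescued mutants and both kinds of rescued seedling before the mutants die. Blot independent samples for the second protein, and calculate relative abundance as (sample band/sample loading control)/(wild-type band/wild-type loading control). A value that stays low with one gene but returns to about 1 with both indicates that the allele affects both products.
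4. Look for defects associated with losing the second protein. Score every seedling before discarding misshapen ones, because selecting the best conceals incomplete rescue.
5. Image the candidate line beside background-matched wild type. Restored protein does not by itself establish normal rosette growth.
6. Test for excess dosage in wild-type plants carrying zero, one or two transgene copies, with controls matched for insertion site.

Direct support for this kind of depletion comes from one fly allele, and its mechanism is unknown, so these checks must establish whether it occurs in this plant. If the second protein proves unaffected, the existing single-gene line remains a suitable candidate.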